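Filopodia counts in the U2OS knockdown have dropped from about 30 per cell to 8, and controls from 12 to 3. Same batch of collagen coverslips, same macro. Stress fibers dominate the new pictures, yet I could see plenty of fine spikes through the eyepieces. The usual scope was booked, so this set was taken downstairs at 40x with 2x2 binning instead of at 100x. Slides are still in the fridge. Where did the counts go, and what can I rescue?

Your filopodia are almost certainly still on the slides, and the counts were lost in the imaging. With a typical 6.5 µm camera pixel, you went from 65 nm to 325 nm per pixel, probably with a lower numerical aperture too. Filopodia are only 100 to 200 nm wide, so they fade into the background while thick stress fibers survive. Any macro settings defined in pixels are also now about fivefold off in length.

Both groups fell about fourfold, and the knockdown effect is nearly unchanged (2.5-fold before, 2.7-fold now), which fits a detection problem. You should be able to rescue the whole experiment.

1. Keep the slides cold and dark, check the seals, and book the usual scope within the next few days, because phalloidin staining gradually deteriorates. Let them reach room temperature before imaging to avoid condensation and focus drift.

2. Reimage a few control cells at 100x without binning, copying the settings from an earlier file's metadata. Focus at the coverslip and expose for the filopodia, even if the brightest stress fibers saturate.

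3. Run the unchanged macro and inspect its overlay. If controls return to about 12, reimage the full set. If spikes are visible but missed, check the calibration and threshold. An older, successful slide is a useful comparison if you suspect weak staining.

4. If the signal has faded and you used a nonsetting mountant, float the coverslips off in PBS, restain with phalloidin and remount.

If the usual scope stays booked, use a 60x or 100x oil objective downstairs with binning off, aiming for about 110 nm per pixel or less. Rescale the macro's size settings and check it against hand counts on ten cells.

The 40x images still support the direction of the effect, but they favor long, bright filopodia, so do not pool those counts with your earlier data. Enlarging the images will not recover the missing detail.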